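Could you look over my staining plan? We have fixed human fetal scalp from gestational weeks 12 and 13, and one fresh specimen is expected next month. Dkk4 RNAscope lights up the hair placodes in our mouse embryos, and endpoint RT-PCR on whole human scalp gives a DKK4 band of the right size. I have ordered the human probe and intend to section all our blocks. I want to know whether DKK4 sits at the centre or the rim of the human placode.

Before you cut those blocks, plan for DKK4 to be undetectable. In uncultured human fetal skin, expect background levels in placodes, surrounding epidermis and dermis, even though the placodes express other WNT targets. Your band is compatible with this, because endpoint PCR amplifies transcripts too scarce to see in sections. With DKK4 alone, you could not distinguish low expression from missed placodes, degraded RNA or a failed probe.

1. Look up DKK4 in human fetal skin sequencing data, including raw counts and the fraction of placode cells that are positive. Score it and any alternatives as average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis). Genes above 1.5 are candidates for staining.
2. Use your fixed, uncultured scalp to establish native expression. The ages suit, since scalp placodes appear around week 12.
3. Stain for EDAR, FGF20 or SHH on the same or adjacent sections. This locates placodes and confirms RNA preservation.
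4. Reserve the fresh specimen for testing the probe. Fix one piece immediately. Culture others on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, adding either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2.
5. Stain everything together with species-matched probes. Expect strong signal in embryonic mouse skin, none detectable in uncultured scalp, weak signal with vehicle and a clear increase with stimulation. Culture itself induces DKK4, so explants cannot settle your centre-or-rim question.

If stimulated explants stain and native EDAR-positive placodes do not, report DKK4 as below detection. If both are blank, troubleshoot the probe and stimulation first.

The evidence behind this expectation is limited, and these controls will test it in your material. A negative result would still leave trace expression, transient expression and a functional role possible.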